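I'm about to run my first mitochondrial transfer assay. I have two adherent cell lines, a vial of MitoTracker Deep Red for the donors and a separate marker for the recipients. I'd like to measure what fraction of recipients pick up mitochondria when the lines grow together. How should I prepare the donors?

People commonly stain, rinse and mix on the same day, but donors are then still leaking dye, which lights up the recipients' own mitochondria and passes for transfer. Stain yours the previous day instead. Rinse with PBS, wash five times with medium, and keep them attached in dye-free medium overnight or, better, for 24 hours. At harvest, discard that medium and wash the pellet twice before mixing. This timing is not established for every line, so check that recipients stay unstained beneath donors held in a 0.4 µm insert throughout the assay.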